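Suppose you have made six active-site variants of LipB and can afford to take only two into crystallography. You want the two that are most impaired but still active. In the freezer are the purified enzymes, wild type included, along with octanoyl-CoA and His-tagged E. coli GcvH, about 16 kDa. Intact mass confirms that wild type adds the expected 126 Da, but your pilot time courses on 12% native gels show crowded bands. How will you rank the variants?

Your ranking depends on separating product from substrate, so move those time courses onto ordinary 12% SDS-PAGE. Octanoylated GcvH runs visibly below the apo protein there. You might object that a gain of under 1% should give an invisible upward shift. However, small acidic proteins bind SDS poorly, and mass predicts their mobility badly. Whether the acyl group acts through detergent binding, charge or conformation is unproven.

Set up each reaction at 30 °C with 5 µM LipB, 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl. Expect wild type to turn over roughly once every five minutes, so sample closely for half an hour and take an endpoint at two hours. Put each aliquot straight into SDS loading buffer, to 1× final, and store it at −20 °C.

Before running the series, mix apo protein with wild-type endpoint product, and adjust the load and run length until you see two clean bands. Assign them using apo and no-enzyme lanes, since the ladder can mislead you.

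Now measure both bands in each lane, leaving out LipB. The fraction modified is lower / (upper + lower). This shift is established only as a qualitative readout, so calibrate it with known mixtures. Then plot fraction against time, rank the early slopes, and shortlist the two slowest variants that still make product.

Check that choice with separate aliquots quenched in 0.1% trifluoroacetic acid. Run them on C18 reversed-phase HPLC with an acetonitrile gradient and integrate at 220 nm, taking the earlier peak of the pair as apo. Prefer HPLC for any kinetic constants, and confirm product by intact mass.

If you later use octanoyl-acyl carrier protein (ACP) as donor, add a donor-only lane, because E. coli ACP runs near 18 kDa and can pass for GcvH. Distinguishing ACP's own forms calls for native PAGE. If you change the acceptor or acyl chain, test standards on both gel types first.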